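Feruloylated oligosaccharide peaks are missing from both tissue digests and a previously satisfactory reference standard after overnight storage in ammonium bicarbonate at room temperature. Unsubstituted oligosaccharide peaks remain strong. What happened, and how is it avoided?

The ammonium bicarbonate has almost certainly cleaved the ferulate esters. It starts near pH 8 and becomes more alkaline as it loses carbon dioxide, so a night at room temperature allows hydrolysis and attack by ammonia. Glycosidic bonds survive, which explains the strong unsubstituted peaks, and the loss from your standard points to storage rather than the tissue or digestion.

The stored samples cannot be repaired, and their unsubstituted peaks now include stripped material, so don't use those as native abundances. For the next batch:

1. Digest in 10 to 25 mM ammonium acetate at pH 5 to 5.5, or up to 6 if the enzyme prefers it. It is also volatile, and the esters are much more stable there.
2. If a step requires bicarbonate, keep it brief and as cold as practical, then bring it to pH 4 to 5 with acetic acid. Do this before heating or drying, which accelerate the damage.
3. Analyse the same day, or freeze aliquots at minus 20 °C or below, freeze-dried for longer storage. Keep the standard in single-use portions.
4. Use amber tubes or foil, since light isomerises ferulate and can dimerise it.

To confirm, split fresh standard between the old bicarbonate and pH 5 acetate, and measure both immediately and after a night in the dark. Loss only in bicarbonate, with growth of peaks 176 Da lower for each ferulate removed, settles it. Checking the pH of the old tubes gives a quicker clue.

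If the standard also received enzyme, contaminating feruloyl esterase is the other candidate. Incubate it in acetate with active and boiled enzyme, and change to a cleaner preparation if only the active one removes ferulate. If even freshly dissolved standard lacks the peaks, check the stock and remake the matrix.

Carry an aliquot of feruloylated standard through each future batch, so that any ester loss shows up before you interpret the tissue.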